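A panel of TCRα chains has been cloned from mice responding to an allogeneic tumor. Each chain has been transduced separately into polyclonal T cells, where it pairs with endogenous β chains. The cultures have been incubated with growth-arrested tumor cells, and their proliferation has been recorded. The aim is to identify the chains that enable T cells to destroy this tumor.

A proliferation signal requires recognition followed by enough division to register in a bulk well. Division depends heavily on costimulation, which tumors often supply poorly, whereas killing needs less. A flat reading can therefore come from either an irrelevant chain or a useful one. Selecting on tumor-driven proliferation alone may discard about half the killers.

It follows that you need another source of the same alloantigens. Splenocytes with the tumor's MHC haplotype include professional antigen-presenting cells and may display more peptides. However, they can lack tumor antigens, so keep both stimulators. They can also carry antigens absent from the tumor, so killing must decide.

1. Treat tumor-matched and responder-strain splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times and plate 300,000 with 100,000 responders in round-bottom wells.
2. Treat the tumor and a syngeneic tumor with 50 µg/mL for 60 minutes. Wash and plate 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.
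3. Culture triplicates in 200 µL for 72 hours, measure proliferation with a tetrazolium assay, and repeat independently.
4. Analyze each assay separately by ANOVA with Tukey's correction. A passing allogeneic response significantly exceeds the chain's own backgrounds and the allogeneic responses of untransduced and vector-only cells.
5. **Advance chains that pass either assay.** Requiring both would combine their blind spots.
6. Incubate candidates with untreated fluorescent tumor cells at 2:1 for 24 hours. Stain with propidium iodide and divide dead fluorescent targets by all fluorescent targets. Keep chains that kill significantly above control T cells and spare the syngeneic tumor.

The mechanism is plausible but unproven, and the size of the loss is uncertain. Check it by tabulating both proliferation results against killing, including some chains that failed both assays.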